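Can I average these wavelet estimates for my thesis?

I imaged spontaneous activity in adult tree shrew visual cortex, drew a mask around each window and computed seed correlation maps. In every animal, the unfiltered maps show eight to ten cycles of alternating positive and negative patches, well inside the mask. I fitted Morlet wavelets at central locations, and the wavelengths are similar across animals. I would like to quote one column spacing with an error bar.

Yes, go ahead and average them. Agreement between animals can mislead when maps are broadly correlated and have no clear repeats. The masked map is then a plateau, and its boundary can produce a plausible wavelength. Estimates from such maps need to be tested against a uniform map passed through the same mask.

Your maps contain eight to ten cycles well within the boundary, so the wavelets at your central locations have a real repeating pattern to measure. Those cycles are present before filtering, which also rules out a filter having created them. The ordinary interpretation as column spacing is appropriate.

Average the best local wavelengths over locations and seeds to get one number per tree shrew. Then report the mean of those numbers with a 95% confidence interval, using the number of animals as your sample size, because seeds from one cortex are not independent. Give the wavelet settings and search range, show a representative map with a scale bar, and describe the result as the spacing of spontaneous activity modules.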